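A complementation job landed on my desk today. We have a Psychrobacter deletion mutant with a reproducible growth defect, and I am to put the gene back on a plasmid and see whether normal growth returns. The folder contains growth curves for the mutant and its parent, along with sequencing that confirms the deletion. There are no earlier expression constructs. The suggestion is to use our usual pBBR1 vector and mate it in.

I should settle the backbone before touching the gene. The label "broad host range" does not guarantee replication in Psychrobacter, and a plasmid that arrives but cannot multiply gives no true transconjugants, however good the mating. Plain pBBR1 has served for complementation in at least one strain, but results conflict between groups, so I need an answer for this mutant.

My starting point will be a mobilizable shuttle containing a native Psychrobacter replicon. If I cannot borrow one, I can add a native plasmid's replication gene, with its promoter and origin, to our vector, avoiding replicons related to any resident plasmid.

I will transfer it empty, run plain pBBR1 beside it, and compare transconjugants per recipient. Growth only from the shuttle mating would suggest a replication problem. Two failures would send me to a permissive host to test the donors, and afterwards to selection, restriction and alternative replicons.

Finally, I want intact plasmid back from purified colonies, and I want to know what fraction stay resistant after an assay's length of unselected growth. The gene goes into a backbone that passes both checks.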